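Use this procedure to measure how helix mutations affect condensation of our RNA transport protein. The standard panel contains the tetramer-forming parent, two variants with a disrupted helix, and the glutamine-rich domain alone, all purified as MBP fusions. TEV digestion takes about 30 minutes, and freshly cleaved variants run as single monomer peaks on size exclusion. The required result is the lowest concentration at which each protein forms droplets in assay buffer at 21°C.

1. Concentrate the weak constructs while they are still tagged, aiming for a series that reaches at least 300 µM. Their thresholds may far exceed the parent's.
2. Add TEV, close the wells with an airtight seal and keep them at 21°C. Water loss would raise the concentrations. Check digestion in spare aliquots.
3. Wait at least 12 hours, then score the whole panel together. This step matters most, because weak constructs can spend 10 to 12 hours looking clear and monomeric before they separate. Neither the gel nor the column tells you that condensation has finished.
4. Repeat the imaging at 24 hours, and later if the boundary keeps dropping. Twelve hours is only a starting point. Inspect the objects for roundness, since old samples can aggregate.
5. Record the apparent threshold between the last clear well and the first with droplets, noting time, buffer and temperature because each affects it.
6. If you have only early, clear images, enter "undetermined", since those wells may yet condense. Reimage the sealed plate or repeat overnight.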